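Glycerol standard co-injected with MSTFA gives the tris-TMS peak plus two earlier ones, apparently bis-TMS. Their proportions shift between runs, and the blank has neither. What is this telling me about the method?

Your silylation is most likely not going to completion. Glycerol has two possible bis-TMS isomers, both normally eluting before tris-TMS on a nonpolar column, and the clean blank supports that assignment. Co-injection allows only seconds for reaction, so small differences in mixing and evaporation change the proportions. The tris peak alone is therefore unreliable for quantitation, and summing the three won't fix it because their responses differ.

To confirm, heat a dry aliquot with 50 µL each of pyridine and MSTFA at 60 to 70 °C for 30 minutes. If the early peaks disappear, the in-port reaction is the limitation. If they persist, suspect moisture or spent reagent and try a fresh ampoule. Glycerol is hygroscopic, and any water or methanol in the standard consumes MSTFA. If fully converted material still gives extra peaks, replace the liner and trim the column.

To keep co-injection, dissolve the standard in dry pyridine, use MSTFA with 1% TMCS, and fit a liner with deactivated wool to improve contact. Try 2 µL of reagent per 0.5 to 1 µL of sample, checking that the vapour fits the liner. A hot inlet may drive off MSTFA before it finishes reacting, so if yours is programmable, try 60 °C ramped at 2 °C/s to 250 °C, with 2 minutes splitless. This may not help something as involatile as glycerol, so check against the heated aliquot.

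Add glycerol-d5 as the internal standard to compensate for variable conversion. If the bis peaks remain above a few percent or keep wandering, derivatize in the vial, which is the more dependable route for polyols.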